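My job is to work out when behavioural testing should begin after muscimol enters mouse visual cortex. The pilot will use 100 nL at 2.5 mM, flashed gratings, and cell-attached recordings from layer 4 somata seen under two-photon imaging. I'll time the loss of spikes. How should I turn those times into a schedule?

I'm reading a drug-induced decline as the response of one population. That misleads when a coupled population also declines and contributes to the same signal.

On extracellular probes, thalamic axons are mixed in with local cells, and cortical muscimol can reduce their firing by about 80%. Labs differ on this, so probe users should check before calling suppressed units cortical.

My pipette, though, is sealed onto a visible cortical cell body. Its spikes belong to that cell, and their disappearance is exactly the silence I need to time, whatever contributes to it.

I'll use the usual approach: sample across the target region in several mice, treat each mouse as a replicate, and start testing after the slowest reaches stable silence.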